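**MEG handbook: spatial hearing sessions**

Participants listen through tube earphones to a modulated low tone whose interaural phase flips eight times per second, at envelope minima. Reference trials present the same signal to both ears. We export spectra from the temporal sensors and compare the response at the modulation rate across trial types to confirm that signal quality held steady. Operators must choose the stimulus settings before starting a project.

Modulate at 80 Hz for this comparison.

1. Avoid 40 Hz, because the flip response's fifth harmonic lands there. It may inflate the peak, although single flips suppress the envelope response. Harmonics should be much weaker by 80 Hz.
2. Pilot the setting, because this advice rests on limited EEG evidence. Confirm a clear 80 Hz response with negligible peaks at 72 and 88 Hz.
3. If those peaks rival the difference between trial types, assess quality from nonharmonic bins and rejection rates, because the difference may be neural.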